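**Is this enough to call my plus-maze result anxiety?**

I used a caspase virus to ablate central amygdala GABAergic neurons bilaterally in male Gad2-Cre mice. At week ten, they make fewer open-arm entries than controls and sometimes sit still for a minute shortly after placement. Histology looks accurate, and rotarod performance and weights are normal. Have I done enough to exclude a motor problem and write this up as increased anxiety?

Not yet, because a mouse can pass the rotarod and still have a seizure on the maze. This ablation can cause epilepsy by one to two months, probably by disinhibiting the posterior basolateral amygdala. Both seizures and their aftermath can pass for freezing.

Start by rewatching your clips blinded, looking for facial movements, nodding, clonus and falls, and ask whether any mice died unexpectedly.

The essential experiment is synchronized video-EEG during placement and testing, in both groups, after several days of home-cage baseline. Use an unfamiliar room, since novelty seems to be a trigger, although that rests on informal observation. Frontal and parietal screws with a cerebellar reference at 1 kHz will do. Match pauses to spikes or large discharges followed by flattening, judged against baseline and controls.

Give seizure incidence and maze scores both with and without the stretches from onset to EEG recovery. Epilepsy could still explain a residual difference, and one clean session cannot exclude it. For now, write that ablation reduced exploration and that seizures may have contributed.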